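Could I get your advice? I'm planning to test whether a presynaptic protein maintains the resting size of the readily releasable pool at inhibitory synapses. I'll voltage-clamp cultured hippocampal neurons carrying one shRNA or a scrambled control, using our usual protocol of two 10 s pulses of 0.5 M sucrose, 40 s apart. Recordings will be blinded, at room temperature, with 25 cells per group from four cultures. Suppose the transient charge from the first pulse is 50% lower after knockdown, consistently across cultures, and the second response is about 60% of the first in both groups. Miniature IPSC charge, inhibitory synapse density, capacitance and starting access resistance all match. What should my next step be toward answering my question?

The first sucrose response is halved across four cultures under blinded recording. Matching miniature charge argues against a smaller postsynaptic response per vesicle, and matching synapse density and capacitance argue against fewer contacts or smaller cells. That points toward fewer releasable vesicles per anatomical synapse.

Forty seconds evidently doesn't allow full recovery, which is unsurprising at room temperature. However, the resting pool is measured by the first pulse, which the interval cannot affect. The second response is 60 percent in both groups, so there is no sign of different fractional recovery and no reason to redesign the timing.

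Sucrose also shrinks cells and can disturb access during application, but both groups receive the same osmotic load from matching starting conditions. Prolonged GABA release can desensitize receptors and shift the chloride gradient, while large currents create voltage error. These effects should compress the larger control response most, tending to understate the difference. Sucrose releases glutamate too, but I take the usual inhibitory recording conditions to exclude those currents.

The shRNA is harder to dismiss. Along with its intended target, it can repress unrelated transcripts through partial seed matches, and a scrambled hairpin doesn't share those targets. Losing another protein involved in priming could produce exactly this pattern, with normal miniature charge and synapse counts. Consistency across cultures offers no protection, since the same hairpin would repeat the same mistake each time.

The next step should be a rescue with an shRNA-resistant version of the protein, recorded blind alongside knockdown and scrambled groups in sister cultures, using the unchanged protocol and first-pulse transient charge. I would verify that the protein is depleted and then restored to roughly native levels in the presynaptic inhibitory neurons supplying the recorded cells. I am fairly confident that the pool reduction is real, but attributing it to this protein depends on that charge coming back.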